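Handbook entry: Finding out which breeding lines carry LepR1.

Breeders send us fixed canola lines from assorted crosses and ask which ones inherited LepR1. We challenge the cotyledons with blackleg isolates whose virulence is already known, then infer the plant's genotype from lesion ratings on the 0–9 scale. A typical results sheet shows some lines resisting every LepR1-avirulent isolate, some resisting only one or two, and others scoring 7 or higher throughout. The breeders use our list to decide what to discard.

1. Before declaring the gene absent, run the same isolates on LepR1 in a strongly expressing background, such as a Topas introgression line. Some backgrounds weaken the gene until avirulent isolates score 7 or 8 and appear virulent. Discarding every line above 6 can therefore throw away carriers. Resistance on the Topas line confirms that the isolates are avirulent, but the candidate could still either lack the gene or express it poorly.

2. Verify the identity and homozygosity of the reference seed. A cultivar name alone does not guarantee which genes a lot contains.

3. Include the susceptible parent for every isolate, and repeat unless it scores above about 8 within 14 days. Otherwise, feeble inoculum could pass for resistance.

4. Use several avirulent isolates and a virulent one. They should give approximately 2–5 and more than 8 on the reference line, which sets your cutoffs. Weakening is uneven across isolates, so one low score does not show that a candidate's background is reliable.

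5. Assess around 32 lesions on eight plants at both 10 and 14 days. Mixed lesion types, or containment followed by collapse, hint at weak resistance. An early reading alone can miss it, because scores may already be high.

6. Check the virulent isolate on each candidate. If it is also slowed, the restriction may be nonspecific or due to another gene, and it cannot be credited to LepR1.

7. Report candidates matching the reference pattern as consistent with LepR1. List high or uneven scorers in unvalidated backgrounds as unresolved, and ask the breeder to keep them. Markers informative in that cross, or crossing into a strong background and retesting, can help separate absence from weak expression.

8. Treat the ranges as guides, because evidence for them is limited. Confirm them with each run's controls, and assess field resistance separately.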